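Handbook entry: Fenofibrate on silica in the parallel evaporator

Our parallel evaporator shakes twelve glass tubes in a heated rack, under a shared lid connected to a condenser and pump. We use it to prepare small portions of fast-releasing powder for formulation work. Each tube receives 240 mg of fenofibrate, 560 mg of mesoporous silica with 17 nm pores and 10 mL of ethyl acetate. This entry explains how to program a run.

1. Dissolve the drug completely before adding silica, since undissolved particles cannot enter the pores.
2. Leave the pump off, vent through the condenser, and shake with enough heat to boil the liquid at 77 °C. This setting matters most. The customary 40 °C vacuum program leaves some crystals and slows release, probably because cool solution saturates before the drug is adsorbed.
3. Hold atmospheric pressure until every tube is free of visible liquid. Vacuum lowers the boiling point, so even a hot rack would then hold cool solution.
4. Dry below 10 mbar for 30 minutes. Measure residual solvent, because powder that looks dry can retain it. The best drying temperature is unknown.
5. Examine fresh and stored powder by calorimetry and X-ray diffraction, since calorimetry can miss traces of crystals.
6. Follow non-sink dissolution for two hours to reveal slow release or precipitation. If release is slow, verify the liquid temperature before using less drug.

This procedure comes from laboratory rotary evaporation with one silica, so confirm it here against a 40 °C run.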